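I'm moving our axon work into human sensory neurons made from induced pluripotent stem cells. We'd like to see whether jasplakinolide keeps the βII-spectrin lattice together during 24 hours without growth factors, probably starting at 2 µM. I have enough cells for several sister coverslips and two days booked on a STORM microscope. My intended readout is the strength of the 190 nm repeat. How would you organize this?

Begin with a widefield pilot. In cultured embryonic mouse dorsal root ganglion neurons, 10 µM jasplakinolide preserves periodicity through 12 hours of NGF withdrawal but leaves occasional axon stretches without spectrin staining. Withdrawal alone spares coverage over that period. Whether your lower dose or human cells avoid those gaps isn't established.

1. Give healthy sister cultures 2 µM drug or vehicle for your full planned exposure, then co-stain βII-spectrin and βIII-tubulin.

2. Choose unbundled distal axons while viewing only tubulin. Choosing by spectrin would discard the axons you need to see.

3. Binarize both channels, thin tubulin to centerlines and register them to spectrin. Divide spectrin-positive length by total length, confirming continuous, focused tubulin across gaps. Lower coverage with drug means the repeat alone will miss part of its effect.

4. In the main experiment, select axons the same way and score STORM periodicity separately. State how you treat empty segments, because averaging them in makes missing spectrin resemble disordered spectrin.

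Your 24 hours also exceeds the period over which withdrawal is known to spare coverage in the mouse cells. So collect both measures for drug and vehicle, with and without growth factors.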